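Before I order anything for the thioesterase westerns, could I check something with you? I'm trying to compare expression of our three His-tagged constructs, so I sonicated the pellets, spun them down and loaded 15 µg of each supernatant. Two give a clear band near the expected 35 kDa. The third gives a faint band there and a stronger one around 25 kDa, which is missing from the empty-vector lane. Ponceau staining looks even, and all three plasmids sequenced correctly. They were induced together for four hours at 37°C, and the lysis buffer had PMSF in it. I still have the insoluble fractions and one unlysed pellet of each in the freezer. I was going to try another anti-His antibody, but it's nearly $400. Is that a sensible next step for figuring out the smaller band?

I'd hold on to the $400. Your antibody detects two constructs well, and the 25 kDa band is absent from the empty vector, so it is probably a real tagged fragment that another anti-His would also see.

My best bet is that the third protein folds poorly and gets clipped in the cells, possibly with much of the full-length material in inclusion bodies. Cleavage during lysis comes next, since PMSF mainly inhibits serine proteases and decays quickly in water. A shortened translation product is the third possibility.

One blot using your frozen material should narrow this down. Put a little of each unlysed pellet straight into hot SDS sample buffer and heat at 95°C for five to ten minutes. Run these beside the soluble and insoluble fractions, loading equal culture equivalents rather than equal protein.

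1. If there is plenty of 35 kDa protein in the insoluble fraction, the construct expresses but aggregates. Try inducing overnight at 18°C with less inducer, around 0.1 mM if you use IPTG.
2. If the fragment is scarce in directly boiled cells but strong in the supernatant, it forms during preparation. Add a broad inhibitor cocktail and 1 mM EDTA (omit EDTA before nickel purification), and sonicate in short bursts on ice.
3. If the fragment is already strong in boiled cells, it forms in vivo. Try the cooler induction or harvest after one to two hours, using BL21 if you aren't already.

Should it persist, look at which end carries the tag. With a C-terminal tag, check for an internal start codon and ribosome binding site about 90 codons in, which correct sequencing wouldn't exclude. With an N-terminal tag, look for rare codon clusters about 70% of the way along. Recoding can address either, while an MBP or SUMO fusion is the fallback for poor folding.

For your original comparison, use the whole-cell lanes to judge total expression, since the supernatants only report soluble yield.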